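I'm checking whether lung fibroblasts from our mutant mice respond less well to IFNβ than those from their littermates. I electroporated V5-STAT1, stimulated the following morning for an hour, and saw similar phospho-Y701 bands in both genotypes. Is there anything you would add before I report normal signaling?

Add unstimulated samples of each genotype, plus electroporated Ifnar1-knockout cells with and without IFNβ. Overproduced STAT1 is sometimes phosphorylated without receptor signaling, so your matching bands could hide a large defect. Labs differ on this for reasons nobody has established, which makes your own controls decisive. Avoid dismissing resting signal as interferon triggered by the DNA until you have seen the knockout lanes. If those are nearly empty and littermate cells induce strongly, the assay is usable. If they carry a clear band, compare endogenous phospho-STAT1 in untransfected cells instead.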